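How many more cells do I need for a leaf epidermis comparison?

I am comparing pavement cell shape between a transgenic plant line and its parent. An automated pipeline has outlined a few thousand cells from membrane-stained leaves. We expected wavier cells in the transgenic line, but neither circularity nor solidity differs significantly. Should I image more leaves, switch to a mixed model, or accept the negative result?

**Best answer:** First find out which cells never reached your spreadsheet. Automatic segmentation may fail most often on big, convoluted cells, which would remove the very phenotype you expect. More images would repeat that selection, and a mixed model cannot recover absent cells.

Display the detected boundaries over the originals and look for gaps and fragments. Then build an independent sample from the same pictures. With filenames coded, run a line from corner to corner and outline each whole, focused cell it touches in ImageJ. About 60 to 100 cells from at least seven plants per genotype, in each of two or three replicates, is workable.

Compare the two methods, especially at large areas and low circularities. A line preferentially hits big cells, so also compare detected with undetected cells within your traced set.

Calculate the genotype effect both ways at the plant level. If shape predicts detection or the answers differ, report the traced measurements. Accept the negative only when their confidence interval excludes an effect you would care about. This bias is not well characterized across stains and programs, so measure it in yours.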